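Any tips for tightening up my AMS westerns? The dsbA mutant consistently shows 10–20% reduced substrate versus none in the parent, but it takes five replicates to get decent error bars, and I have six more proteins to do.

If you grow in shaken flasks, limiting oxygen may save you the most replicates. Some substrates form disulfides without DsbA, probably by air oxidation, leaving little reduced protein to measure. Grow both strains from a thin inoculum in completely filled, sealed 15 mL screw-cap tubes alongside an aerated pair. Harvest into TCA immediately on opening, and compare strains within each condition, since low oxygen also alters metabolism. The gain varies by protein, so try your current substrate first.

Then check the quantification, since measuring a faint band beside a strong one is usually the noisiest step. Calculate reduced divided by reduced plus oxidized within each lane, which cancels loading differences. Use a fluorescent secondary if you can, integrate lane profiles with a consistent baseline, and run a twofold dilution series once per antibody to find a load where both bands are linear.

Next, improve the separation. AMS adds only about 0.5 kDa per thiol, so load less and run the target well down a longer gel. If the bands still touch, try 2 kDa PEG-maleimide, though PEG can alter transfer and antibody binding, so compare it with AMS on your current substrate first.

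Keep harvest OD, medium batch, fill and shaking identical within each condition, because background oxidation in a dsbA mutant depends on oxygen and on cystine in rich medium. Defined medium without cystine may also increase the reduced fraction. Pipette culture straight into cold TCA (10% final), wash twice with cold acetone, and don't overdry. Dissolve completely in 100 mM Tris pH 7.5, 1% SDS, 5 mM EDTA and 15 mM fresh AMS, then incubate for an hour at 37 °C in the dark. Leftover acid slows labeling, so spot a little on pH paper.

To find where your scatter arises, split one culture into three preps and run each on two gels. If all six agree, the cultures are the source.

For the six new proteins, grow three or four independent cultures per strain and condition, label enough for every target, and freeze single-use aliquots at −80 °C. Cut membranes or use two colors to probe several at once. Include a DTT-reduced, reprecipitated, AMS-labeled control and a no-AMS control for each. Pilot each target once. If one barely changes even in filled tubes, or you need to show its DsbA dependence in air, switch to pulse-chase, since steady-state blots can hide a large defect in oxidation rate.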